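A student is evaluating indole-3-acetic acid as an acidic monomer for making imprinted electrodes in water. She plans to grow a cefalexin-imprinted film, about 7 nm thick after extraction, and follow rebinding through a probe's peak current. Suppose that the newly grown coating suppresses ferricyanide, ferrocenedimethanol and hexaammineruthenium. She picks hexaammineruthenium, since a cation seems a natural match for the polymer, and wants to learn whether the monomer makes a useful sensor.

Her evidence of blocking comes entirely from before extraction.

**1. What changes once the template is removed?**
This film then clearly hinders only ferricyanide. The other two register little or no rebinding, so she could wrongly reject the monomer.

**2. Which probe should she use?**
She should use ferricyanide despite the acidic groups, comparing its fractional peak loss on imprinted and non-imprinted films.

**3. How should she choose for her next monomer?**
She should test all three after extraction and take the one whose rebinding response stands furthest above non-imprinted and analyte-free controls.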